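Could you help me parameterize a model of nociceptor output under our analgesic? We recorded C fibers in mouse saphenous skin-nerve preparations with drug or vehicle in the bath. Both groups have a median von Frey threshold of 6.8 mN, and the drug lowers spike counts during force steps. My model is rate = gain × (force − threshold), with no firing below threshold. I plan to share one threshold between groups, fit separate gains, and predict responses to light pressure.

Don't fix that shared threshold yet. Filaments round upward, so thresholds of 4.2 and 6.5 mN can both read 6.8. Your model would misassign any hidden shift to gain, distorting its light-pressure predictions.

Record both groups with a feedback-controlled probe on each fiber's most sensitive spot, ramping continuously from 0 to 100 mN over 10 seconds with the same tip. Use the measured force at the first spike as threshold. Share the parameter only if the drug-to-vehicle ratio's confidence interval excludes a meaningful shift. Evidence favoring ramps is indirect, so take filament readings alongside for comparison.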